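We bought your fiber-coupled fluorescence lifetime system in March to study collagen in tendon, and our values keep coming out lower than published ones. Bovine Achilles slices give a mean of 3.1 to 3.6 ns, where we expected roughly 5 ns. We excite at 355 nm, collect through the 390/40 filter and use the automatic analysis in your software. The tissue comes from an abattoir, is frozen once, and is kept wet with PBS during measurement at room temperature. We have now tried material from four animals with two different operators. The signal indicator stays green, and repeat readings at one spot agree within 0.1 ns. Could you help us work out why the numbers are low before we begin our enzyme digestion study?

The likeliest cause is analysis or calibration, given your consistency across animals and operators. Please check these in order:

- The averages may be defined differently. Collagen's amplitude-weighted mean is shorter than its intensity-weighted mean, so refit an exported decay using the published method, including the full tail.
- Fiber background or scatter can shorten lifetimes despite a green indicator. Record a PBS blank at identical settings. If your probe uses one double-clad fiber, its launch end may give an early burst, so start the analysis window between that and the tendon pulse. Subtract any remaining background.
- The stored instrument response may be outdated. POPOP in ethanol should give about 1.3 ns. If it doesn't, remeasure the response.

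If all three pass, your baseline is probably sound, since published values vary with wavelength, hydration and crosslinking. Begin digestion with fixed settings and paired buffer-only controls. If POPOP still reads wrong, send us the raw tendon, blank and POPOP traces.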